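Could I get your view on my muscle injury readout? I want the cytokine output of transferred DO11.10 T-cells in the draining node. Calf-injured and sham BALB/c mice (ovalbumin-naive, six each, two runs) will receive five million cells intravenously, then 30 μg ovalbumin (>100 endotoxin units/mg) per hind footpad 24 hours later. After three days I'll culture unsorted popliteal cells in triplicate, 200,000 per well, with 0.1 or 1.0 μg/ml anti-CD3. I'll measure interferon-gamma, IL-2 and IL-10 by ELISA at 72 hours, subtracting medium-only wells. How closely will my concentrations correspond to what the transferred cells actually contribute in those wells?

Not closely, I'm afraid. Your concentrations will probably overstate the transferred cells' contribution, by an amount you can't recover from these wells, because anti-CD3 stimulates the host's T-cells too.

Thinking through the numbers, only a fraction of five million injected cells settles in lymph nodes. Even after three days of expansion, I'd roughly expect DO11.10 cells to make up a few percent to perhaps a fifth of the draining node's T-cells. Being freshly primed, they may produce much more per cell, but the host majority can make IL-2, and its memory, CD8 and regulatory cells can supply interferon-gamma or IL-10. Each footpad also gets more than 3 endotoxin units, which can activate antigen-presenting cells and make bystanders more responsive. Host cells consume IL-2 as well, so that error is especially hard to predict.

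Would the medium-only wells rescue it? They remove spontaneous secretion, including any left over from the endotoxin, but the host response to anti-CD3 appears only in stimulated wells. Nor can I assume it cancels against shams, since injury may change the host cells too.

I'd restimulate with OVA 323–339 peptide instead. Endogenous ovalbumin-specific cells should be very rare at day three in previously naive mice, so that response will depend overwhelmingly on the transferred cells. Include immunised mice without transfer to confirm this, and use KJ1-26 with intracellular cytokine staining to assign production directly to the DO11.10 cells.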